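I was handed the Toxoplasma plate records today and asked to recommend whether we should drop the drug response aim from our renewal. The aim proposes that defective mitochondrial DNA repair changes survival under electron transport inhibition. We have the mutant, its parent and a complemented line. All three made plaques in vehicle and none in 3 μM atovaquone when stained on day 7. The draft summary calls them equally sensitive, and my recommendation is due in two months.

I will recommend keeping the aim open until we repeat the assay with continuous drug for about 12 days. A repair mutant can survive atovaquone while growing too slowly to clear a plaque in a week, so these zeros could hide a severalfold difference. A shorter exposure might give me counts, but they would describe recovery after washout.

I'll put about 500 tachyzoites per well onto confluent fibroblasts and give them 4–5 hours to invade. Then I'll aspirate the medium and uninvaded parasites and add matched solvent or atovaquone at 1.5, 2 and 3 μM, leaving it on until fixation.

The scoring plates must stay undisturbed, so I need treated spares to examine at high magnification on days 5 and 7. Healthy vacuole clusters without clearing will tell me to keep waiting. I'll fix one treated set on day 5 to catch fast growth. Vehicle wells get their own plates, fixed on days 5–7 before plaques merge.

Around day 12, I'll fix the main treated plates for all three lines together with methanol, stain with crystal violet, and count even small plaques under the stereomicroscope. That day comes from just one mutant lineage, so my spares may move it. Each line's survival is 100 × treated plaques / vehicle plaques, and I'll report both fixation times.

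Abundant early plaques would suggest resistance, and exclusively late ones would suggest tolerance. I'll retest survivors from an unfixed well, since high survival with the same delay argues against rare mutants. Complementation may rescue only partly because old mitochondrial DNA damage can persist. Running pyrimethamine and clindamycin equally long will check specificity.

If the lines still match, I'll have grounds to drop the aim. If they separate, I'll support it, while noting that late plaques cannot distinguish slow replication from quiescence followed by regrowth as the drug decays.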